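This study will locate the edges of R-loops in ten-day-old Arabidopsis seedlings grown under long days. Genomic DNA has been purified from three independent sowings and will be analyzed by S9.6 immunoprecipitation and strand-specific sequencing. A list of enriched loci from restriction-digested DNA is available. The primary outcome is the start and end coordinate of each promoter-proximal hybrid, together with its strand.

Coordinates will come from DNA treated with mung bean nuclease (5 U per 100 µl, 37 °C, overnight) before extraction, sonication and pull-down. This enzyme degrades the displaced strand and cleaves junctions while largely preserving hybrids. Restriction digests will serve only to confirm loci and strands, because their edges follow recognition sites. S1 will not be accepted as a substitute, since it tends to displace edges and distort stranded maps. We will define boundaries by clustered read starts and, as validation of base-level precision is limited, verify placement on a synthetic junction.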